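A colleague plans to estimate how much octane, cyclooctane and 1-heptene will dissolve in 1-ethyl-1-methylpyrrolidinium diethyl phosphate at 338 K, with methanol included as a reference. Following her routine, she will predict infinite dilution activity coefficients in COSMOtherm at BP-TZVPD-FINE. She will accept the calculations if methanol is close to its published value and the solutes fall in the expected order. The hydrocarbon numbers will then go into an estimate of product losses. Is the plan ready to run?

The plan needs a different starting level for the hydrocarbons, and its two acceptance tests would not reveal that. FINE handles methanol well in this liquid and ranks unlike solutes well. It nevertheless overstates the coefficient of octane by about a factor of ten, and those of cycloalkanes and alkenes by about four to six. Since solubility varies roughly inversely with the coefficient for sparingly soluble compounds, she could pass both tests and still greatly understate her losses.

She should begin with BP-SVP-AM1 for the three hydrocarbons and retain FINE for methanol. Although it costs least, BP-SVP-AM1 is nearest for these families. It does underpredict, so her loss estimates will lean high, and BP-TZVP underpredicts more. As results are not uniform across labs, she should replace her acceptance tests with a direct comparison in her own setup.

1. She should look up two or three measured coefficients apiece for n-alkanes, cycloalkanes, alkenes and small alcohols, using this liquid where possible and its closest relative otherwise.
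2. She should compute them with BP-SVP-AM1, BP-TZVP and FINE, generating both ions and every solute as each parametrization requires. The first calls for BP/SVP COSMO single points on AM1 geometries.
3. She should confirm that calculation and experiment count moles in the same way. Predictions made with separate ions must be halved for comparison with ion-pair data, unless COSMOtherm's output is already converted. Missing this can make the wrong level look best.
4. She should tabulate the root mean square of ln(predicted/measured) by family and level. This penalizes tenfold high and tenfold low equally, whereas percentages would call them 900% and 90% and favor the low prediction.

She can then estimate each product's loss with the level that has the smallest error for its family, keeping FINE wherever it ties. For any family in which even the best level misses by more than her estimate can bear, she should use measured coefficients.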